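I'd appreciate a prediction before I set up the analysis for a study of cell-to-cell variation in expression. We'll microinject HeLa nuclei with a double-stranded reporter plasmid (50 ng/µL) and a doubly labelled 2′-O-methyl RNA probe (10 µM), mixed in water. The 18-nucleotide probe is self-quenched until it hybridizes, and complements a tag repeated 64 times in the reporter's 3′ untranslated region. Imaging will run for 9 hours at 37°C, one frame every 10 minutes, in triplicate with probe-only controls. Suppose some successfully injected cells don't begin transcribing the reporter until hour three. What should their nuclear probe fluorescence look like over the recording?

I'll start with what enters a nucleus. Assuming roughly 50 fL injected and a 6 kb plasmid, I get about 400 plasmids and 300,000 probes. Those plasmids carry about 25,000 tags, so could the DNA light up the probe before any transcription? If fully accessible, it could bind about 8% of the probe, which would be noticeable over a quenched background. But those tags are already paired with their complementary strand. Water weakens that pairing, yet an intact circular plasmid's strands cannot separate completely, and a short 2′-O-methyl probe invades duplex DNA poorly at cellular salt concentrations. I expect only a small fraction of that 8% to bind.

Next I wonder whether the probe will survive a three-hour wait. The 2′-O-methyl backbone resists nucleases, and such oligonucleotides tend to accumulate in nuclei. Only about 18 exposures will have passed, so bleaching should be modest. Even losing half would leave enough to coat over 2,000 transcripts, so late starters should remain detectable.

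Could it run out afterwards? At 64 sites each, the whole supply covers roughly 5,000 transcripts. If 40 active plasmids each made one per minute, they would reach that in about two hours, whereas tenfold weaker expression would not reach it during the recording. Saturation is therefore plausible in strong expressers, but it affects the later curve. Transcription and hybridization take minutes, so the initial rise should be prompt.

I therefore expect a dim, roughly flat nuclear signal, like that of the probe-only controls, for the first three hours. It should then rise, typically within one to a few frames and possibly as puncta, before levelling off or declining as export and decay offset synthesis or free probe becomes scarce. I would measure onset as a sustained rise above each cell's own baseline, and avoid treating plateau height as proportional to expression.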